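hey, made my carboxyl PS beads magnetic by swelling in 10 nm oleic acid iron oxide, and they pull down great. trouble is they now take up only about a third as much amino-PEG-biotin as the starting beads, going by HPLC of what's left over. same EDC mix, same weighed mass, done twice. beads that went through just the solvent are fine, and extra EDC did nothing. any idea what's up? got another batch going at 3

My best bet is that oleate-coated iron oxide is stuck on the bead surface, covering the carboxyls or binding them directly. That fits your solvent control being fine and extra EDC doing nothing.

For the 3 o'clock batch, wash more thoroughly after loading. Deswell in ethanol, give them two or three quick hexane washes to lift off exposed particles, then go back through ethanol into water. Try a small portion first to check that they redisperse. If you can, also load a portion with a third to half as much iron oxide, since you may have pull-down to spare.

Particles bound directly to carboxyls may survive that. For those, try 50 mM citrate or EDTA at pH 5 to 6 with 0.05% Tween 20 for an hour, with brief bath sonication. Wash very well into MES afterward, because both compete for EDC.

Two other things could contribute. Iron oxide adds weight, so the same mass contains fewer beads. It would have to be two thirds of the bead mass to explain everything, but even 20% matters, so compare by bead count. Clumping can also hide surface, so look under the microscope and sonicate before activation if needed.

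The quickest check before 3 is to run the hexane wash on a few mg of your existing beads. A brown, bead-free supernatant points to loose surface particles, though a clear one doesn't exclude bound ones. Then compare coupling on untreated, hexane-washed and hexane-plus-citrate beads to see which treatment you need. Include a no-EDC tube for each, since HPLC depletion also counts adsorption.

If neither helps, couple the PEG-biotin first and swell afterward, checking that streptavidin still binds. It's worth testing your current beads with fluorescent streptavidin too. It is so much larger than biotin that a third of the loading may still saturate the surface.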